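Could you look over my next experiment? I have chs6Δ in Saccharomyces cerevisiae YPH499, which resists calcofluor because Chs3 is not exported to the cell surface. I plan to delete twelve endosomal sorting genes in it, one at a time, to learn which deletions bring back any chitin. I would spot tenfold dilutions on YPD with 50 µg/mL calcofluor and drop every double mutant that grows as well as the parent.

That cut could discard real suppressors, because in this strain partial chitin restoration can look fully resistant on your plates. Alongside YPD and dye-free controls, spot on synthetic complete medium with 50 µg/mL calcofluor, buffered with 0.7 M KH2PO4, pH 7.0, at 10% of final volume. Include the parent and the weak suppressor chs6Δ apl6Δ, and expect only partial inhibition. Don't simply double the YPD dose, since limited evidence suggests that this can inhibit mutants with no extra chitin. Keep candidates inhibited more than the parent on either medium, and measure their chitin before claiming restoration.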